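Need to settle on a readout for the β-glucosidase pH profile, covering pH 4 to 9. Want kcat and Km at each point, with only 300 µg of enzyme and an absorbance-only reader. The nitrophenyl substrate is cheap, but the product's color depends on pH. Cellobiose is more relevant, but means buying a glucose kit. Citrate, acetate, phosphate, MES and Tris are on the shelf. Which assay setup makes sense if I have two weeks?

Use the nitrophenyl substrate in a stopped assay. Quenching with an equal volume of 1 M sodium carbonate gives the same color at 405 nm whatever the reaction pH. Include nitrophenol standards and enzyme-free blanks.

Use citrate-phosphate from pH 4 to 8, with ionic strength matched using NaCl. Avoid Tris, which inhibits many glucosidases. Borrow glycine or Bicine for the top end and overlap the buffers.

Run eight substrate concentrations spanning 0.2 to 5 times Km, with three time points below 10% conversion. Try 10 ng of enzyme per well, diluted in 0.1 mg/mL BSA. Preincubate at each pH and reassay at the optimum to detect irreversible inactivation.

Buy the glucose kit only if your conclusions concern cellobiose, and then test three pH values.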